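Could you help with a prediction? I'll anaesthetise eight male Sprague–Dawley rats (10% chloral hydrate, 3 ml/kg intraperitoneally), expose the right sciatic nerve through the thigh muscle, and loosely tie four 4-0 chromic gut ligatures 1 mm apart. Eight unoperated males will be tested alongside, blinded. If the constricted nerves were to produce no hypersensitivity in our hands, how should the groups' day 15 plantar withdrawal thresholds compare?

If the constricted nerves contribute no hypersensitivity, I need to ask what else separates these rats from unoperated ones, and whether it lasts 15 days.

My first thought is the wound. Cutting skin and separating thigh muscle causes inflammation and can sensitise spinal circuits that also serve the paw. But I'd expect that to peak within roughly one to three days and largely fade within a week or so, leaving about another week before testing. The plantar skin is also several centimetres from the incision and is itself uninjured. To separate two groups of eight clearly, I estimate that the residual effect would need to lower thresholds by roughly 20–30%. Prolonged, forceful retraction or an infected wound might do that, but after a brief, clean exposure I'd expect much less, within ordinary variation between rats.

Next I wonder about the anaesthetic. A 10% solution contains 100 mg/ml, so 3 ml/kg delivers 300 mg/kg, a conventional dose. Chloral hydrate and its active metabolite, trichloroethanol, clear over hours, against about 360 hours until testing, so residual sedation won't raise thresholds. At this concentration it can irritate the peritoneum or cause ileus, and it provides poor analgesia, which are good welfare reasons to choose something like isoflurane. Still, illness severe enough to shift the group's paw responses two weeks later should show up as weight loss or abdominal distension, and I wouldn't expect a hidden shift in rats that recover normally.

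Under your supposition, then, I predict similar day 15 plantar withdrawal thresholds in the two groups, with the operated right paws near baseline and overlapping the unoperated values. A sham group would help formally attribute any deficit to the ligatures, but anaesthesia and surgical exposure alone are unlikely to create an appreciable one this late.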